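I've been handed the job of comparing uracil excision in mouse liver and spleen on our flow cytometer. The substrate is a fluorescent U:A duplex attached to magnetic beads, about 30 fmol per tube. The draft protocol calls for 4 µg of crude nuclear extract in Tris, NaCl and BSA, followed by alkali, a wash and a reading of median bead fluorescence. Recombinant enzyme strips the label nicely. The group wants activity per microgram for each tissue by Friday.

A quick run could make me report two active tissues as nearly inactive. Extract brings plenty of DNA-binding proteins, and my trace of duplex is almost the only DNA they can settle on. Beads should be as vulnerable as coated wells, where excision without competitor is weak and drops above roughly 0.5 µg of extract. The recombinant control can't reveal this, and I can't count on salt or BSA to prevent it.

First, and most important, I'll put competitor DNA in every tube from the outset, standards included. I'll start with herring sperm DNA at 1 µg/ml and NaCl at 100 mM.

Second, because that recipe is meant for plates, I'll titrate competitor at my highest load of each extract. I want the lowest concentration that gives maximal cleavage without shifting the standards.

Third, I'll test access directly. Beads will get extract, then excess purified glycosylase, then alkali. They should lose as much label as enzyme-treated beads that never met extract. A shortfall would suggest that the substrate is still covered. This matters because masking is an inference, with the proteins unidentified. The threshold also rests on little evidence, and DNA carried over from the tissues could raise it.

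Fourth, I'll fit the standards' retained fluorescence to y = A·exp(−Bx) + C and calculate each activity as x = −ln[(y − C)/A]/B. Anything near the plateau gets diluted and rerun.

Fifth, I'll run a dilution series for both tissues and report only from the range where doubling protein doubles activity. If activity per microgram sags at higher loads, I'll go back to the access test. If it is low but proportional, I can try U:G beads, which should be processed about five times faster.

Finally, I'll check that the recovered cleavage is specific. Lesion-free beads must keep their label, and uracil glycosylase inhibitor should remove most of the activity wherever UNG dominates.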